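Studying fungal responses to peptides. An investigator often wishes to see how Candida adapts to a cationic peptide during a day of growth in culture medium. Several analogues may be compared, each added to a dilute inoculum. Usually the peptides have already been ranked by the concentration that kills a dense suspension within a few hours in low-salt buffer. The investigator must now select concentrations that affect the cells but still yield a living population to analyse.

A uniform allowance for salt, such as a tenfold increase, seems reasonable but can abolish growth. Salt may nearly inactivate one analogue and only weaken a more hydrophobic, tryptophan-rich relative. Meanwhile, fewer cells, longer exposure and a milder endpoint favour both. The first peptide may thus need tens of times its buffer killing concentration, while the second inhibits growth at that concentration and must be dosed below it.

Each peptide therefore needs its own curve. Measure XTT reduction over twofold dilutions from about 0.4 to 100 μM, at the final medium, density and duration. Begin at one quarter to one half of the concentration giving 90% inhibition.

Without a pilot, judge tolerance from killing in saline or, less reliably, from composition. At a few thousand cells per millilitre, try one quarter to one half of the buffer killing concentration for tolerant peptides and 8 to 15 times it for sensitive ones. These guesses rest on few peptides and exclude biofilms, dense cultures and plasma. Confirm partial growth and intact membranes on a parallel dilution plate.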